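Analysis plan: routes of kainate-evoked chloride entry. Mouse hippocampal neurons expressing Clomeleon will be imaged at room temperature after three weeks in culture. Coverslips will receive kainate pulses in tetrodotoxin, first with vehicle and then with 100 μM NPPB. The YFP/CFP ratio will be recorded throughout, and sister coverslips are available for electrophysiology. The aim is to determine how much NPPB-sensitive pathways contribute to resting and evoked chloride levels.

Baseline increases under NPPB will not be excluded automatically as pH artifacts. Passive chloride approaches [Cl]out × 10^(Vm/59), with Vm in millivolts, so a blocker that depolarizes by 10 mV raises that target roughly 1.5-fold and can load cells through the remaining pathways.

Two controls will govern interpretation. NPPB will be reapplied in 8 mM external chloride, using gluconate substitution and a parallel pH measurement. Voltage will be recorded in current clamp during NPPB, kainate and their combination.

A rise will be classed as probable influx if low chloride abolishes it, and as suspected pH or optical interference if it persists. Passive entry will additionally require Vm to be positive to the chloride reversal potential in gramicidin recordings.

Baseline shift, peak and recovery will be separate outcomes, with peaks measured from the level reached after three to four minutes of NPPB. Smaller peaks will be credited to pathway block only if kainate still reaches a comparable voltage and other blockers agree.

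Evidence that depolarization causes such baseline rises is limited, so that claim will require repeating the application under voltage clamp.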